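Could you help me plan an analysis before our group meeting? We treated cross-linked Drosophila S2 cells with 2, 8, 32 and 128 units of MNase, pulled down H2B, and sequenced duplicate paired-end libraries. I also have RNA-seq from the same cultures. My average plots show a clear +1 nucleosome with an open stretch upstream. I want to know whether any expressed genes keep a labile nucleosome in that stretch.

That stretch may be occupied. Even 2 units can cut a labile particle below nucleosome length, and the rare pieces disappear under intact nucleosomes in an all-size plot. Here is what I would do.

First, return to alignments that retain short inserts, and merge duplicates of each dose if the two cultures agree. Separate fragments below 140 bp from those of 140–200 bp. Scale each class at each dose to a million fragments of that class.

Next, make the 2-unit short-fragment track your main profile, since this choice matters most. Call peaks supported by five or more fragments. Retain those clear of ordinary nucleosomes, mapped from all doses' longer fragments, or enriched at least fourfold over the 2-unit mononucleosomal track.

Then fit log2(normalized short signal + pseudocount) against log2(units), and correct the slopes for GC content. Strongly negative peaks within 200 bp upstream of expressed start sites are your fragile candidates.

At the meeting, overlay both 2-unit tracks and look for a peak within the trough that fades by 128 units. Present it as relative signal, because it does not measure absolute occupancy.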